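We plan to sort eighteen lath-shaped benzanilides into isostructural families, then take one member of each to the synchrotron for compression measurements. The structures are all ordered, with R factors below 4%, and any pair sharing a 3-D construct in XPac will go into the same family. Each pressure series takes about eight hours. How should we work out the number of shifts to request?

Unreliable coordinates would be the usual objection to automatic sorting, but your refinements are good enough for this. The schedule depends more on your letting one member represent others under a rule that accepts partial resemblance. Such a rule lumps unlike things together, and measuring only one of them ensures that the mistake stays hidden. If a shared construct merges two different packings, you will request too few shifts and assign one compound's compression behaviour to a structure you never measured.

XPac's 3-D result can rest on alternate molecules, with those in between arranged differently. A default Mercury run won't settle the matter, since 15 laths can fit within a double layer that the two crystals stack in different ways. How often either happens is unknown, so your families may survive intact, but verify them before counting.

Open each construct and confirm that every molecule belongs to it. Then compare each member directly with its intended representative in Mercury, using 20 to 30 molecules, tolerances of 20% and 20°, and allowance for molecular differences. Check that the cluster extends past a double layer, and keep the member only if the construct and the overlay are both complete. Regroup the rejects by the same tests, and request eight hours per verified family, plus setup time.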